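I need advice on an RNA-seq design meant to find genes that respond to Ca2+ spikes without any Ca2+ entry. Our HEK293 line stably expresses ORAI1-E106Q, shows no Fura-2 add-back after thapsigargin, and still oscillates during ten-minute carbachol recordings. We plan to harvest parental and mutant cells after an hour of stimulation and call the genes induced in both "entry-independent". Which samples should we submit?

Include ORAI1/2/3 triple knockouts, with and without carbachol, because your gene labels depend on having a true zero for store-operated entry. The mutant may admit enough Ca2+ to keep stores cycling while its add-back looks flat. E106Q can spare oscillations in HEK293 cells despite largely stopping them in HSG salivary cells. Your shared genes could therefore still need entry.

Before extracting RNA, image all three lines in 2 mM Ca2+ at a dose that makes most parental cells oscillate. Cover the full hour, since evidence for persistence with mutants extends only to about 15 minutes and the influx is inferred. Compare frequency and the fractions of oscillating, plateau and nonresponding cells. Then apply 5 µM Gd3+. If mutant spiking stops while knockouts are unaffected, label the mutant samples "reduced entry".

Call a gene ORAI-independent only if its induction survives triple knockout, remembering that those cells give just a few early spikes. Measure NFAT translocation separately as well, because cells with reduced entry can oscillate without moving NFAT into the nucleus.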